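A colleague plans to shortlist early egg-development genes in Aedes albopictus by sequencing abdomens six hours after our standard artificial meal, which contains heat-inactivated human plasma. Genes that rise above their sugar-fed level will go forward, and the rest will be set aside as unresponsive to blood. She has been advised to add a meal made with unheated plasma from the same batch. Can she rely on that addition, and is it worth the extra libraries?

She should add it. At this time point, heating changes hundreds of host genes by twofold or more, and most of those are higher with unheated plasma. Her original design could discard candidates that respond to blood.

The matched meal is a dependable way to expose this, because the two preparations differ only in heating. It will show which of her candidates are affected. Whether those expression differences carry through to egg production is a separate question for her follow-up work.

She should divide untreated plasma, hold half at 56°C for 30 minutes, and mix 500 μL of each portion with 500 μL of the same washed red cells. One cohort should supply both meal groups and the sugar group, with about four pools of five abdomens each. She should test the meals against each other as well as against sugar.

Most genes responding to the unheated meal will move the same way with the heated one, but each meal yields responses undetected with the other. I recommend funding all three groups and shortlisting from both meals, recording which supports each gene.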